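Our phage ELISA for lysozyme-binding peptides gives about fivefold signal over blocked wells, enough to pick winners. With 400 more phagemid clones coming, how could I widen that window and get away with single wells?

Fivefold is already enough for single wells, provided you retest the hits. Your best chance of widening it is to titrate the phage, since specific binding often saturates while background keeps climbing.

Spend one plate on a strong clone, a weak clone and empty-vector phage, comparing these on lysozyme and blocked wells:

- Try supernatants at 1:2, 1:10 and 1:50 in blocker with 0.05% Tween 20.
- Run anti-M13 HRP at your usual concentration and at a half and a quarter of it.
- Compare your current washing with six washes in PBS with 0.1% Tween. Lysozyme is very basic and attracts negatively charged phage, so try 300 mM NaCl if empty vector binds it.

Choose the condition that best separates the weak clone from empty vector. If background is already near the no-phage blank, raise the signal instead by coating at 10 µg/mL and developing TMB until strong positives read 1 to 1.5.

For the screen, give each clone one target well and one blocked well, which takes about nine plates. Include duplicate positive and empty-vector controls on each, and keep development time fixed. Regrow anything above threefold and confirm it in triplicate. Avoid ranking winners on the first reading, because differences in phage yield and display can outweigh differences in affinity.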